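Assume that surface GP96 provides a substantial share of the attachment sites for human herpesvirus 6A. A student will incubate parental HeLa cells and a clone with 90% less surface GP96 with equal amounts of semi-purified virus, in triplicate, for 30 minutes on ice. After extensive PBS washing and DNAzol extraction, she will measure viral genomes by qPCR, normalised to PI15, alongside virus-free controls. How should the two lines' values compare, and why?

The clone should give fewer viral genomes per copy of PI15 than the parental cells. It has lost most of a protein that supplies a substantial share of the attachment sites, so less virus will remain after washing, while PI15 corrects for the amount of cellular DNA recovered.

Because qPCR counts genomes both on and inside cells, one might wonder whether entry contaminates this measure of binding. That would require appreciable uptake during the incubation. On ice, however, endocytosis and membrane fusion are essentially halted, and 30 minutes allows neither significant entry nor genome replication. The signal therefore represents attached virus.

The fall should be smaller than 90%, because other attachment sites, including CD46, remain. As a rough illustration, if GP96 accounted for half of the binding, the clone would retain about 55% of the parental signal. The virus-free controls should be at background.

The straightforward expectation holds: the clone will give a clearly lower, but still detectable, value because less virus attaches to it.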